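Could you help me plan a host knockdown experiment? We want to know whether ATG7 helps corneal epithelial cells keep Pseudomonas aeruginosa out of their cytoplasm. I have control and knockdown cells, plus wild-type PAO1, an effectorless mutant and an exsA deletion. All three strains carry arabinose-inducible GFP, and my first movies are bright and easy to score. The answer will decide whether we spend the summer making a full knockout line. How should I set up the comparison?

The usual approach is to kill extracellular bacteria and induce GFP in every strain, but that can suppress the behavior you want to score. It does avoid the glowing dead bacteria seen with constitutive GFP. However, arabinose can lower type III secretion system (T3SS) output in bacteria carrying the inducible plasmid, and fewer then spread through the cytoplasm. Wild type comes to resemble the vacuolar exsA mutant, and you could dismiss ATG7 because there was little spread for it to affect.

1. Change the labels first. Give wild type and the effectorless mutant a T3SS-promoter GFP reporter in place of the inducible plasmid. Both can activate it without inducer, and cytoplasmic bacteria are consistently positive. Keep inducible GFP in the exsA deletion, which cannot.
2. Pilot wild type with each label and compare the fraction of invaded cells showing spread. The bias is known from only one background and construct, so you need its size in your hands.
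3. Culture wild type with and without the inducible plasmid, each with and without arabinose. Add 2 mM EGTA, precipitate the supernatant proteins, and compare them on a gel loaded by culture density. Return to a shared label only if secretion and spread both hold up. Bright images and unchanged host death prove neither.
4. Infect both host lines at a multiplicity of 10. At 3 hours, replace the medium with one containing propidium iodide and 200 µg/mL amikacin.
5. Between 3.5 and 3.75 hours, dilute 10% L-arabinose tenfold into the exsA wells only.
6. Record hourly from 4 to 20 hours. Score location in invaded, propidium iodide-negative cells, without comparing intensity across promoters.

Base the knockout decision on knockdown versus control within each strain. The reporter results apply to T3SS-expressing bacteria and undercount vacuolar ones. Since your question concerns containment, also perform inside/outside antibody staining on parallel fixed wells to include bacteria whose T3SS stays off.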